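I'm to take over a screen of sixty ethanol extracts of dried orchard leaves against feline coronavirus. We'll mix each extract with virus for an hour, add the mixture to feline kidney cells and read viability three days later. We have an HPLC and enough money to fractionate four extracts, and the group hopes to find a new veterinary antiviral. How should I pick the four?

Test pure pheophorbide A before ranking anything. This chlorophyll breakdown product is common in ethanol leaf extracts, and traces can explain an extract's whole effect in SARS-CoV-2 pretreatment assays. Labs disagree on that, and my virus is different, so I need to find out whether picking the top four would just buy us a known pigment.

I'll measure it in the best extracts by HPLC at 650 nm and test the standard across those levels under identical lighting. Since it is a photosensitizer, I'll add a strictly shielded plate and standardize our lighting if shielding lowers protection.

If it does nothing under normal handling, I can rank by protection. If it protects, my first move is to build its curve from three independent runs. Extract dose times pigment mass fraction gives the concentration at which to read predicted protection. I'll compare at non-toxic doses, diluting whenever the prediction approaches 100%.

The four places then go to extracts that protect above 80%, significantly beat their prediction after correction for multiple comparisons, and do so again in a fresh run.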